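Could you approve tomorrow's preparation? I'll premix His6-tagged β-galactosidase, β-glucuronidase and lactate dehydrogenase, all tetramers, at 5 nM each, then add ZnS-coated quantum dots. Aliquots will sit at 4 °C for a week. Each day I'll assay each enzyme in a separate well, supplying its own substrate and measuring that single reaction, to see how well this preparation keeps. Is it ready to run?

Several proteins will be locking particles together at once, and with such rapid, firm attachment, the order of addition probably determines their neighbours. That matters when one enzyme's product must reach another. In a cascade, premixing can yield less flux than adding enzymes in pathway order 10 minutes apart, although labs' results vary and you would need to compare the two yourself.

Your wells, however, each report one reaction on a substrate that you supply. No intermediate passes between enzymes, so there is no channeling to lose and no pathway order to follow. You are also comparing each activity with its own starting value in the same batch. Premix the enzymes, add the dots, and take your first readings as planned.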